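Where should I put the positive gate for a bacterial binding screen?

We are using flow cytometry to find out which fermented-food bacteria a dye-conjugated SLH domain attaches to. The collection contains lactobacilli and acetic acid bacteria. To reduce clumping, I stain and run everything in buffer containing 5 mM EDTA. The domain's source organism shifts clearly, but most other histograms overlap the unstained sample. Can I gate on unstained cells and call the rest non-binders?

Best answer: No gate can recover binding that was lost in the tube. Your anti-clumping additive can release lipopolysaccharide from the acetic acid bacteria and disrupt S-layers on strains that carry them. If the target sits in those layers, a binder will overlap the unstained sample.

Rerun every strain, however unlikely a binder it seems, as two aliquots from one culture. Wash, stain and acquire one entirely without EDTA, dispersing clumps by gentle pipetting. Handle the other as before. Set gates for each strain and buffer using a similarly labeled binding-site mutant, after verifying that it fails on the source organism. Look at positives under a microscope too, since fluorescent debris and aggregates also register as events.

Make your native-surface calls from the EDTA-free aliquots. A shift that disappears in EDTA still counts, while one that grows suggests newly available sites. A strain with no shift in either has no detectable binding. Until then, your flat histograms are undecided.

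The warning comes from sparse microscopy evidence, so only the rerun can show how much it matters for your collection.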